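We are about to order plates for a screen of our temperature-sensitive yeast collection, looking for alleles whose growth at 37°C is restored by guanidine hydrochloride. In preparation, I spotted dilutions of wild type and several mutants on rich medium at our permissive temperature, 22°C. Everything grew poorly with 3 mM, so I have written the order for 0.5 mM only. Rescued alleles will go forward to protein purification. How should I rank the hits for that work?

Put 3 mM back in the order, or your best candidates may never become hits. Guanidine can strongly inhibit diluted yeast at 22°C at a concentration that is almost harmless at 30°C and usable at 37°C. Your cool plates therefore cannot set the screening dose, and they do not show a need for Hsp104.

First, spot wild type and a few mutants on 0, 0.5, 1, 2 and 3 mM at both 22°C and 37°C, including the dilution you will screen. Grow wild type on the same batch at 30°C to check the medium. Photograph at matched times and again later. This pilot matters because the available evidence is qualitative and covers few strains.

Choose screening doses from the 37°C plates. Run permissive controls at the warmest temperature the mutants tolerate, and retain doses that inhibit only in the cold.

Then rank alleles by reproducible improvement over their own drug-free growth at 37°C, with wild type alongside. Before attributing any rescue to Hsp104 inhibition, check that deleting HSP104 reproduces it without guanidine.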